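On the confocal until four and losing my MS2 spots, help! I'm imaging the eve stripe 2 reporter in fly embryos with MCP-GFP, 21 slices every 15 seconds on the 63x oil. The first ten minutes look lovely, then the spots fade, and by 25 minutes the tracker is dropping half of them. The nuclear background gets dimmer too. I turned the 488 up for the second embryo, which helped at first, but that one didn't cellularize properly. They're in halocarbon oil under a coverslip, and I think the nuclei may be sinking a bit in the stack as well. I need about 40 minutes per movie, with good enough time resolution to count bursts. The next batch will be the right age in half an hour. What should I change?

Turn the 488 back down. This looks like bleaching, and the extra power probably damaged embryo two.

- Start at half to two thirds of your original power and take stacks every 30 seconds, which still resolves bursts lasting minutes.
- Recover signal by opening the pinhole to about 1.5 Airy units and using your most sensitive detector.
- Cover the sinking with 2 to 3 µm of extra depth, keeping steps near 0.5 µm, and refocus between stacks.
- Mount on gas-permeable membrane if available, with spacers and minimal oil, since hypoxia and squashing also disrupt cellularization.

While waiting, check the first movie. Spots vanishing at the end slices mean drift, while fading mid-stack suggests bleaching. After the next movie, zoom out: a dim rectangle confirms bleaching. Check that the embryo gastrulates, too.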